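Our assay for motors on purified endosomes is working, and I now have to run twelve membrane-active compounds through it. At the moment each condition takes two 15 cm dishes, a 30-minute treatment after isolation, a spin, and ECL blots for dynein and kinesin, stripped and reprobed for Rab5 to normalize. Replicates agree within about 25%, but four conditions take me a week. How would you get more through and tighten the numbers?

I'd split one large prep across all the compounds and switch to two-color fluorescent blots, which removes both prep variation within a run and stripping.

1. Run a twofold dilution series to find the smallest load in the linear range. You may need much less than two dishes per condition.
2. Divide a pooled prep into twelve treatments and three vehicle controls, with matched solvent and staggered starts so each gets 30 minutes.
3. Spin them together through a small sucrose cushion, and save the supernatants.
4. Load one 20- or 26-well gel and transfer to low-fluorescence PVDF. Cut the membrane to probe kinesin heavy chain, dynein intermediate chain and Rab5 in parallel.
5. Add an integral membrane marker, such as transferrin receptor in the second color, as your normalizer. Rab5 is lipid-anchored, so these compounds could extract it. Loss of the receptor too flags solubilization or poor recovery. On late phagosomes, cholesterol extraction can remove Rab7 but leave dynein, mimicking a motor gain. That may not hold everywhere, so check by plotting Rab5 and each motor separately against the receptor.
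6. Repeat with three independent preps, shuffling lane order and expressing results relative to each blot's vehicle mean. Save dose responses for the hits.

That should take about two to three days per run. If material is limiting, run two sets of six, each with its own controls. Without a fluorescence imager, cut strips and camera-based ECL still avoid stripping. Dot blots are faster, but only suit antibodies that give a single clean band. If transport is your real interest, check motility before calling a compound inactive, since it can fail with the motors still bound.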